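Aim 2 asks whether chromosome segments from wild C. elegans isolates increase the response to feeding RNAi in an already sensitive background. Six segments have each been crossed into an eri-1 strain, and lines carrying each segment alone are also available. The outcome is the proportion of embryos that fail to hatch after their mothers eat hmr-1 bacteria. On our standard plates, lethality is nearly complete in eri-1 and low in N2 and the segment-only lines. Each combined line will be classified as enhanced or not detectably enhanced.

Rationale. Comparisons will use a reduced dose, because the reference strain is at the ceiling. The weak N2 response suggests that eri-1 may only narrowly exceed the knockdown threshold. Most of its lethality could therefore disappear before the dose is halved, and a logarithmic series would place no point within the transition.

Pilot. RNAi and empty-vector cultures will be adjusted to equal density. The RNAi fraction, defined as RNAi volume divided by total volume, will be 1.00, 0.85, 0.75, 0.67 or 0.50. We will titrate on eri-1, adding one combined line if plates permit.

Dose selection. We will adopt the highest fraction giving approximately 5–20% lethality in eri-1. A half-maximal baseline is unnecessary because the hypothesis concerns only an increase. If the response collapses between adjacent fractions, we will try the lower one on combined lines or test an intermediate. Fractions below 0.50 will be added only if lethality remains high at 0.50.

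Comparison. Each combined line will be scored alongside eri-1 and its segment-only line on the same plate batch, since slight dose variation could imitate a genetic effect. All genotypes will have vector-only controls and be kept at 20°C to limit heat-related defects. Runs in which every strain is near zero or near 100% will be declared uninformative and repeated at an adjusted dose.

Interpretation. With plates as the replicates, a line will be called enhanced if it exceeds both parents, vector-only lethality does not explain the excess, and a second, inherently weak clone agrees. We will not infer separate pathways, because the natural variants are not known to be null.

Limitations. The dose range and baseline target derive from sparse evidence with a different clone. Strain and induction conditions may shift the window, so the dose will be fixed only after our pilot is scored.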